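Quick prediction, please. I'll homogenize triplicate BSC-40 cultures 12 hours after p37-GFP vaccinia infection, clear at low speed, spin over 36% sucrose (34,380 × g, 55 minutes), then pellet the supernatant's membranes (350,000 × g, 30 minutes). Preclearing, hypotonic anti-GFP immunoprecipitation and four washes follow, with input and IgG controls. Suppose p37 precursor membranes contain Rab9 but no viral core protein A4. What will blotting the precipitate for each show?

Vaccinia particles are large and dense, so that sucrose spin should pellet virions and cores, while small, light membranes stay above the cushion and come down at 350,000 × g. Without detergent, those vesicles remain intact, and anti-GFP captures them through p37 on their cytoplasmic face, along with whatever else they carry.

Could A4 tag along anyway? It is abundant by 12 hours, and wrapped virions contain both A4 and p37. However, your cushion spin is close to what is routinely used to pellet this virus, so few should remain. Unassembled A4 would have to sediment with the membranes, escape preclearing and then stick through four washes. That is unlikely to leave an appreciable band, and simple sticking would show in the IgG lane too.

So I expect the anti-GFP precipitate to be positive for Rab9 and negative for A4, with p37-GFP strongly recovered and the IgG control essentially blank. Both proteins should be evident in the starting homogenate, with much of the A4 ending up in the sucrose pellet.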